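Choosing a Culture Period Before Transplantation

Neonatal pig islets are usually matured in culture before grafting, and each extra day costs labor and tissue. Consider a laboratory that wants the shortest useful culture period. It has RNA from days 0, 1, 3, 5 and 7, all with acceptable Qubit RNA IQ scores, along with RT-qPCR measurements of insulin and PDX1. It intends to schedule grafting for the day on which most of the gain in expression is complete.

The early gain may reflect improving RNA quality, which would make the chosen day too early. IQ can pass fragmented RNA that amplifies poorly, and day 0 and day 1 extracts should be presumed degraded, probably by acinar RNase. Expect an RNA integrity number (RIN) near 2 or 3. Measure RIN by electrophoresis for every extract, and build the curve only from samples of similar integrity, preferably 7 or higher. If the first harvests fail, begin around day 3. Evidence on IQ is sparse, so compare it with RIN and raw reference Ct locally.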